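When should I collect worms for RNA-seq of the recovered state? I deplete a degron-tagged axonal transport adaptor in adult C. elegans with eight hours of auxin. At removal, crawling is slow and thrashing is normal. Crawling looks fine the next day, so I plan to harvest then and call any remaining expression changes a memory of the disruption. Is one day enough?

You cannot tell yet, because those worms may still be losing function. Each behaviour lags protein loss by its own delay, and depletion can continue long after washout. Thrashing could therefore be deteriorating just as crawling returns, and your "memory" genes could reflect ongoing impairment.

Map both onsets over roughly 1 to 24 hours of continuous auxin in age-matched adults, since larval timings may differ. Then measure protein and both behaviours 0, 24 and 48 hours after your pulse. Call a harvest recovered only once all three match untreated controls and stay there.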